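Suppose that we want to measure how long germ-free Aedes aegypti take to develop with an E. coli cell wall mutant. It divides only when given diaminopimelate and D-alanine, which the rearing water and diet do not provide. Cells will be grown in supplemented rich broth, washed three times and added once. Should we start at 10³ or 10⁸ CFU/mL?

Carry-over of supplements is the familiar concern, and the washes address it.

A subtler issue is that material prepared elsewhere can stand in for a function and disguise its loss. In metabolic screens, 10⁸ CFU/mL can make defective strains appear normal, probably because larvae feed on the inoculum. Starting at 10³ avoids this by making bacteria produce their biomass on the larval diet.

That approach depends on multiplication, which this mutant cannot manage in the wells. A small inoculum would stay small, and larvae would stall for lack of bacteria. Here, support from the added cells is the very thing being measured. Use 10⁸ CFU/mL, verify the dose on supplemented plates, and record development times, allowing for slow growth and for only about half the larvae becoming adults.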